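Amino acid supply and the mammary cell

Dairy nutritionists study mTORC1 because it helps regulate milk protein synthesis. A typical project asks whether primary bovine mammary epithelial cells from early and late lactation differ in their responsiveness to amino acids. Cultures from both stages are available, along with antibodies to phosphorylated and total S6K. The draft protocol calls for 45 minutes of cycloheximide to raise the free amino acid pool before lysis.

Stimulate both sets of cultures with amino acids added to the medium, and leave out the cycloheximide. First withdraw amino acids for 50 minutes, using dialyzed serum if the cells require serum. Then replenish them to their usual concentrations, glutamine included, from a prewarmed stock at neutral pH, without altering serum or glucose. Harvest after 10 minutes. For each lactation stage, compare the phosphorylated-to-total S6K ratio with that of mock-fed controls, using the site equivalent to human T389.

The draft protocol risks dismantling the pathway it measures. GATOR1 keeps mTORC1 quiet when amino acids are scarce, and its NPRL2 subunit can disappear quickly once translation stops. At a half-life of about 15 minutes, only an eighth would survive the planned incubation. An apparent difference in nutrient responsiveness could then reflect a difference in NPRL2 turnover.

This rate comes from overexpressed, tagged protein in human cells and may not hold in cattle. Any project that needs the inhibitor should therefore track NPRL2 through the treatment at both stages, confirming antibody specificity in NPRL2-depleted bovine cells.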